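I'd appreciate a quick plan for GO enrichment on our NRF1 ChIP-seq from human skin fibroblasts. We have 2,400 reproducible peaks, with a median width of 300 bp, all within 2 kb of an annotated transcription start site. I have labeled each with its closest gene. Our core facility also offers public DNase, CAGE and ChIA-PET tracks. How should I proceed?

Closest-gene labels become unreliable when many peaks are distal, because enhancers can act across intervening genes. In that case, you would use known enhancer links and fall back on proximity for the rest. Your peaks all lie within 2 kb of a start site, comfortably inside the 5 kb promoter window, so an enhancer map would change none of your assignments. Keep your labels and skip the extra tracks. Run GO enrichment with Poly-Enrich or another test that allows for assigned sequence length, and report terms at FDR < 0.05.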